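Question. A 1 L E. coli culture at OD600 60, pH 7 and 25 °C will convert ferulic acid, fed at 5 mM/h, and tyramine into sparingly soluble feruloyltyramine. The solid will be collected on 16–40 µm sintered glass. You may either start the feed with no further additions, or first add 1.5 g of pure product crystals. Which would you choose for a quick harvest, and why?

Model answer. Overfeeding is the obvious concern, but 5 mM/h suits a culture of this density. The options really differ in how many particles are present when solid starts to form. When a fixed mass is shared among many growing particles, each stays small, and small particles pack into a cake that resists flow.

Here the added crystals supply those particles, and the cake forms on the glass. Seeding at this dose, about 5% of the expected product, tends to clog the filter. Finer particles are probably responsible, although their size is unmeasured and the evidence is limited.

I would therefore add nothing, and let the product nucleate by itself. Seeds suppress the supersaturation peak and help respiration recover, but they neither prevent its initial fall nor raise the titer. I would allow dissolved product to reach 1.4–2 mM and settle near 0.2 mM, expecting CO2 output to drop by 50–60% and recover within five hours. I would then vacuum-filter the fresh broth, wash the cake once or twice with 30–50 mL of 2% HCl, and dry it.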